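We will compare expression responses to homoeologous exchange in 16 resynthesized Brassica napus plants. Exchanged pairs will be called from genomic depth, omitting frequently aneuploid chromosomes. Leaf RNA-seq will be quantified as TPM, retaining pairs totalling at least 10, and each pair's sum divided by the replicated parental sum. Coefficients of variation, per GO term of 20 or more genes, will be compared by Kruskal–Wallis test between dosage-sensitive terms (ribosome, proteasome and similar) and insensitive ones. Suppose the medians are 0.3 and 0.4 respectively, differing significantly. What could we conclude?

My first thought is that ribosomal and proteasomal genes are highly expressed, so they might look steadier just because they are counted more precisely. Independent variances add, so I need extra noise of √(0.16 − 0.09), about 0.26, to turn 0.3 into 0.4. That corresponds to only about 15 reads per pair.

Assuming roughly 20 million mapped reads, a typical pair at the 10 TPM cutoff gets about 200, giving 7% counting noise. Allowing equal noise in the parental denominator, I reach 10%, which lifts 0.3 only to 0.32. Most retained pairs will do better, so counting noise falls well short.

I also wonder about TPM being a fixed total, with abundant leaf transcripts squeezing the rest. Within a plant, that rescales all ratios together and cancels from the coefficient of variation, so it is unlikely to create this gap.

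I would conclude that exchanged pairs in dosage-sensitive terms respond more uniformly, with about 25% lower relative variation, as the gene balance hypothesis predicts. That supports tighter constraint on their expression, although showing active compensation or an effect specific to exchange would take further comparison with balanced pairs.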